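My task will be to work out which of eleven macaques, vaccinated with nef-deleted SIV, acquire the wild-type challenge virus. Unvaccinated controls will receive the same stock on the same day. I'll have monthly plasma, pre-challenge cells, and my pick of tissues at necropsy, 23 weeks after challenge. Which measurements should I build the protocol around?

The obvious fear is a dud inoculum, but the unvaccinated controls would expose that. What bothers me is the delay before I see tissue, since living systems undo disturbances while we wait. Blocking protein synthesis can blunt a gene's induction at one hour yet seem harmless at two, probably because stress signals and missing repressors let it catch up. Immune control could hide infection just as thoroughly, and I'd declare too many animals uninfected.

Beyond strain-specific PCR, then, I want the marks that Nef can leave in PCR-negative animals. I'll stimulate mesenteric node T cells with Nef peptides, excluding anything the vaccine retains, and start with a cytokine cutoff of 0.01% above medium alone, raising it if pre-challenge cells exceed it. I'll stain spleen for wild-type Nef as well. My report will separate overt infection, probable controlled infection shown only by traces, and no evidence of infection.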